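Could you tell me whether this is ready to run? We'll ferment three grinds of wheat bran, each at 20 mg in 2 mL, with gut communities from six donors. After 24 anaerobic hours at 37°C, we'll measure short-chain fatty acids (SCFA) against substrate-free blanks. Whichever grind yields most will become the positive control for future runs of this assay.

Your grinds differ as objects as well as foods. Whenever a treatment changes two things together, the interesting one can collect credit for both. Here, that would mislead someone who explained the winner by its more accessible nutrients. But you only need a tube that gives a strong signal, and acid counts toward that however it arises.

Particles with no food value can modestly raise SCFA, finer ones more, even after a day in 5% glucose. Laboratories differ in finding this, so a claim about nutrient access needs checking with inert beads of several sizes and masses in sugar-containing medium. That check couldn't change your choice, since the winning bran will bring any physical effect along to future runs. Go ahead, compare the grinds within donors, and keep the highest yielder.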